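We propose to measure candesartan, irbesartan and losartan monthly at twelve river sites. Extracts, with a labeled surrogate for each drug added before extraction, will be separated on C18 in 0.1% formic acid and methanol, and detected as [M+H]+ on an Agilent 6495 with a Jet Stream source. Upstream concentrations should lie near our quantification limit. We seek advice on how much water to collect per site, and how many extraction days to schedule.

Review: Extraction losses are the usual objection to such surveys, but the matched surrogates will correct for them.

My concern is that the workload rests on a sensitivity limit set with a default mobile phase. Electrospray response can depend heavily on the additive, to a degree that differs between compound families, so a conventional choice may make an instrument seem much less capable than it is. Here, formic acid could forfeit about 90% of the attainable signal. You would haul and extract extra water to compensate, or report upstream sites as nondetects.

On this source, most sartans respond about ten times more strongly in 1 mM ammonium fluoride. The reason is unknown, and the gain is class-specific: acidic herbicides and perfluorinated acids in negative mode shift by only 20–40%. The evidence is narrow, so measure the gain before fixing the calendar.

Inject replicate 2 µL portions of a 5 ng/mL standard with each additive, flushing thoroughly between them and widening the acquisition windows. Compare mean areas for each drug. Then find the concentration at which its weaker transition has a signal-to-noise ratio of 10 in fluoride, check suppression in river extract, and calculate sample volumes and extraction days from those figures.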